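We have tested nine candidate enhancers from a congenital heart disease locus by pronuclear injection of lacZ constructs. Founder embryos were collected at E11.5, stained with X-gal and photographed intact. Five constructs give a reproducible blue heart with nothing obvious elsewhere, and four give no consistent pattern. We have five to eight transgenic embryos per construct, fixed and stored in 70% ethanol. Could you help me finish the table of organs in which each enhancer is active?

Leave the liver column open until you have cut sections. An E11.5 embryo can look convincingly heart-only and still have a stained liver, probably because that organ is coloured by blood and sits directly under the heart. Cutting only ambiguous specimens would miss such cases.

1. Go back over the intact embryos and photographs, giving heart and liver separate scores. Pencil in liver negatives as provisional.

2. With only nine constructs, section embryos from all of them, starting with the five heart positives. Any whose sequence is accessible in fetal liver should also go early. Include a stained nontransgenic embryo.

3. Keep xylene out of the embedding, and tell your histology service so explicitly. It can dissolve the blue product you are looking for. From 70% ethanol, use 80%, 95% and three changes of 100% ethanol, then paraffin:alcohol at 50:50, 80:20, 90:10 and 100:0. Each bath takes 20 minutes.

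4. Cut 5 µm sections that include both organs, preferably dewaxing and mounting without xylene too. Image unstained sections in bright field for the blue, and use haematoxylin and eosin to identify the tissue.

5. Require stain inside liver cells on at least two sections, judged against the control. Look at the round, dark erythroblasts in the sinusoids, since the signal need not be in hepatocytes. Check that previously blue hearts are still blue before trusting an empty liver.

6. Because your constructs integrated randomly, require three independent embryos to agree. Section more whenever a new domain appears.

In the table, give positive/scorable counts and the examination method. Enter any unsectioned liver negative as "not detected in whole mount". How often intact scoring misses liver is unknown, so compare your own calls before and after sectioning. Finding liver activity would add a domain and leave your heart calls standing.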